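When does a high reading mean what its label says? Geneticists read unequal expression of two X chromosomes as the share of cells using each. Yet some samples are lopsided on other chromosomes too, possibly through contamination or pooling, and keeping them exaggerates the skew.

Immunologists read bacterial material in the colon wall as leakage. Yet healthy African green monkeys can carry as much as some infected macaques, perhaps because their immune cells retain it. In both cases, something besides the property of interest lifts the number.

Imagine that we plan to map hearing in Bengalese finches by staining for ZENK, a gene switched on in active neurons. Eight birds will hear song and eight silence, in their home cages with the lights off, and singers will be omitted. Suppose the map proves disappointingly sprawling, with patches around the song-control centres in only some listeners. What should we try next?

This reading also has more than one source, and whichever group gets more of the extra one will look more responsive. ZENK is our expression ratio or colon stain, and the likely extra source is movement. Song can start half or more of zebra finches hopping in complete darkness, and hopping induces ZENK around those centres even in deaf birds. If Bengalese finches behave similarly, simply averaging more birds would give a more convincing map of the wrong thing.

Instead, film a pilot in infrared. If half stay awake, silent and still, test sixteen listeners to keep eight. Count movements blind through the session and the hour before, and hold both groups to a stillness limit drawn from resting controls before any sections are seen. Keep the movers for comparison: patches confined to them are movement-associated, while those where still listeners exceed still controls belong on the hearing map.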